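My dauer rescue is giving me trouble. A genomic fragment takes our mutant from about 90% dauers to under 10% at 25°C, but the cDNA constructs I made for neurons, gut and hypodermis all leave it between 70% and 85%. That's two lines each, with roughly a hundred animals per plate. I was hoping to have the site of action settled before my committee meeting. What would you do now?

I would put the same cDNA under the promoter and 3' UTR from your rescuing fragment. Until that works, the tissue results can't be interpreted, because all three could share a wrong isoform or a poorly expressed cDNA.

In the same session, inject the three tissue constructs together at about 10 to 20 ng/µl each, since the gene may be needed in several places. If the mixture rescues, test pairs. If only the native promoter works, suspect timing, level or a missing cell type, and see where a native reporter is expressed in L1 and L2d. If neither works, put the genomic coding region under your tissue promoters, which restores introns and splice forms. With a deadline, I would start that cloning now, adding SL2::GFP to confirm expression.

Don't call 70% to 85% partial rescue yet. Score three lines per construct on three days against non-transgenic siblings on the same plates, because small differences in temperature and crowding shift dauer frequency.

Your fallback is mosaic analysis with the genomic array and a cell-autonomous marker, or tissue-specific auxin degradation to ask where the gene is required. The site may not be settled by the meeting, but strong genomic rescue and these tests make a solid report.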